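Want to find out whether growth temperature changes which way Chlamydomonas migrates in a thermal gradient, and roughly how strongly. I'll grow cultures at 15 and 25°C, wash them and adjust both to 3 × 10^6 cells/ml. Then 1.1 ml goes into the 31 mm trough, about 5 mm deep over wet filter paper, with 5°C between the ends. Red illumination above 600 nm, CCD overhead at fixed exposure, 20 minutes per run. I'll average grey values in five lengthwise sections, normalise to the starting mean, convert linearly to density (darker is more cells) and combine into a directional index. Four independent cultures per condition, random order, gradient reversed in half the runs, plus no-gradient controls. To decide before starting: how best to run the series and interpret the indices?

Run the series as planned, and read the sign of the index as direction and its size as approximate strength. Keep the trough midpoint temperature, time since washing and point in the light cycle the same for both groups. Let the gradient settle, start with evenly mixed cells, and image at the start and at regular intervals, using 20 minutes as the fixed endpoint.

Weight the five sections −2, −1, 0, +1 and +2 from cold to warm, multiply by each section's share of the estimated density, and sum. Positive then always means warmward. Average repeat runs within each culture, and compare the four culture values per condition, showing individual points and confidence intervals.

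Grey value will not be perfectly linear with density, but 5 mm of suspension at this concentration should be only moderately absorbing, and section averages leave room for appreciable accumulation before the image approaches black. Any curvature would mainly compress the strongest accumulations. The more crowded end would still look darker, so direction is preserved, and the linear conversion is adequate for a rough comparison of strength.

A real thermal response should follow the warm or cold end when the gradient is reversed, while no-gradient controls stay near zero. Opposite signs in the two groups, each clear of the controls, mean that growth temperature changes direction. The same sign with clearly different magnitudes means that it changes strength.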